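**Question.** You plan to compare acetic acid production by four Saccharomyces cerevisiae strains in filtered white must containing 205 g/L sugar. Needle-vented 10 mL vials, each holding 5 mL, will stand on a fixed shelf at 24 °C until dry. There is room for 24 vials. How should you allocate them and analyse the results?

**Model answer.** Replication in tiny, vented cultures depends on how evenly they meet the air. Agitation can increase gas exchange unequally, adding scatter and shifting metabolism. Shaken wine vials can therefore disagree enough to hide strain differences, probably through oxygen uptake.

That requires movement, however, and these vials stay on a fixed shelf. A static 5 mL fill is the most repeatable arrangement tested, and this must is within the sugar range that it ferments to dryness. An ordinary balanced design will serve.

Allocate six vials to each strain and randomise their positions. Confirm that residual sugar is below 1.5 g/L. Repeatability findings differ between laboratories, so check each strain's coefficient of variation in the usual summary table, then compare the strains by one-way analysis of variance.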